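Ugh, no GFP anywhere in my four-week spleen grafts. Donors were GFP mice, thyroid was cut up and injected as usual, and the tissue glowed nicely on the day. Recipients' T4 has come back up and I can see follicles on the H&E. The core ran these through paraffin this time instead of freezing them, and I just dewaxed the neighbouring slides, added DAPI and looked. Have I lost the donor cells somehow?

Probably not. Paraffin processing usually destroys most native GFP fluorescence, and follicles in the spleen with recovering T4 are good evidence of a working graft. The protein is normally still detectable by antibody, so stain your remaining sections.

- Dewax and retrieve in citrate at pH 6 for about 20 minutes at 95°C.
- Block, then apply a paraffin-validated rabbit or chicken anti-GFP overnight at 4°C, starting around 1:500.
- Detect with a far-red secondary, or DAB after a peroxidase block, because spleen autofluoresces badly in green. With DAB, watch for brown haemosiderin.
- Include paraffin-processed GFP donor thyroid, ungrafted spleen and a slide without primary.

If the donor control is blank, try pH 9 retrieval or another antibody. If it stains but the follicles don't, consider reporter silencing, and confirm their identity with thyroglobulin or TTF-1 staining. PCR for GFP on scraped graft sections can then establish donor origin. Those follicles are hard to explain as host tissue, although neck remnants could contribute to the T4.

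For native fluorescence next time, fix in 4% paraformaldehyde for about four hours at 4°C, sink in 30% sucrose and freeze in OCT. Fixing before freezing keeps soluble GFP from washing out.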